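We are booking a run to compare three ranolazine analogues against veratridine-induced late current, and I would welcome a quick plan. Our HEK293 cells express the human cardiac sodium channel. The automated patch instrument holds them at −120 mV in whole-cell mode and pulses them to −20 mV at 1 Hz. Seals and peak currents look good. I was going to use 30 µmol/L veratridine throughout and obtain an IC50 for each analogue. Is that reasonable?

Yes, go ahead with 30 µmol/L. Micromolar dosing becomes a problem in intact, paced myocytes, where prolonged depolarization and accumulating sodium drive calcium overload, and tens of nanomolar can be enough. Your instrument controls both voltage and internal solution, and it reads channel current directly, so channel potency is the appropriate guide.

Wait for a stable late current, then apply rising concentrations of each analogue with veratridine held constant. Include vehicle wells to track rundown, normalize to veratridine alone, and fit the inhibition curves. Report the IC50 values as applying to veratridine-modified channels.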